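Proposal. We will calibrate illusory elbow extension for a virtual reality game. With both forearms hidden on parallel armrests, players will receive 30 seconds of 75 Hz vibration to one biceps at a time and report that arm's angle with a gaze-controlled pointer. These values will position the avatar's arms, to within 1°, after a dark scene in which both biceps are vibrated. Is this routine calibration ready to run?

Review. You calibrate two limbs singly and then use them together. That assumes independence, whereas the felt position of aligned limbs probably rests partly on a comparison between them. A signal delivered to both can then have less effect than it has on either alone.

Your avatar would consequently appear more extended than the player feels. Pointing to one arm doesn't exclude the other's contribution: with parallel forearms, a 12° illusion drops to about 9–10° when the second biceps is also vibrated, which exceeds your tolerance.

Rotating the other forearm outward by 90° largely removes the interaction, but your players won't sit that way. Calibrate in the playing posture with both vibrators running, taking at least three baseline-corrected judgements per arm on separate trials, and use those values for the scene.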